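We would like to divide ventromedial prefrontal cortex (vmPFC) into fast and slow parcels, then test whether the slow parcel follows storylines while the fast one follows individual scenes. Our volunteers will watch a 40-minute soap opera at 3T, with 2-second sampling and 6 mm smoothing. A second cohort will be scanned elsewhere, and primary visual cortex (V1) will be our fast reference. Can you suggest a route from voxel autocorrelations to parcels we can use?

The main risk is that your parcel boundary will trace signal quality. With this sort of acquisition and stimulus, vmPFC autocorrelation tends to last longer where temporal signal-to-noise ratio (tSNR) is lower. Splitting the raw map could therefore put the poorest voxels in your slow parcel. Evidence across labs is mixed, so establish the direction in your cohorts before drawing anything.

Start with two numbers per voxel. For tSNR, divide the mean before denoising by the temporal standard deviation. For decay time, fit a·exp(−bt) + c to the first 100 seconds of autocorrelation lags and find where it drops to 0.1. Mark fits that stay above that level.

Next, graph decay against tSNR in every volunteer, inside each region and across vmPFC and V1 together. No relation means you can parcellate the unadjusted map. A positive relation means some apparently fast voxels may have been shortened by noise. A consistently negative one calls for the following work.

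First, and most important, regress decay on tSNR over vmPFC voxels in each cohort separately. Make parcels from both the residual map and the original, and report both. Neither is guaranteed correct. The relation could come from susceptibility artifacts or from cortex that really is slower, in which case regression would remove what you want to study.

Second, correlate the cohorts' adjusted maps. Expect some shared structure, but remember that both cohorts have sinuses in much the same place, so agreement cannot exclude artifact.

Third, compare vmPFC with V1 within participants. Expect slower unadjusted decay in vmPFC, where values can vary about twofold between datasets while V1 hardly shifts. Try tSNR-matched voxels as well, although matching has no demonstrated benefit.

Finally, run the storyline test on both parcellations. Describe effects confined to one as unresolved, and lead with those that appear under both.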